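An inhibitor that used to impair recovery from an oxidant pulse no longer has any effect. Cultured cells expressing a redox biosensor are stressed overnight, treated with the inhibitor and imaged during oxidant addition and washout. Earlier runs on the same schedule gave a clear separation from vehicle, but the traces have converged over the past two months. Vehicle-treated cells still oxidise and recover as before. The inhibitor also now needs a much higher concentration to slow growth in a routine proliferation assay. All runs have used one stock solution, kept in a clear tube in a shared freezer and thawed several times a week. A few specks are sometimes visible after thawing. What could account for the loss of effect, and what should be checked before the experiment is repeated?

The stock has most likely lost potency through repeated thawing, light exposure or precipitation. Two different assays have weakened while the vehicle traces have held steady, and that tube is common to both. The specks suggest that some compound is out of solution, which is common when DMSO stocks absorb water.

I would check the following, in order:

1. Make a fresh stock from powder, preferably a new lot if the original is old or poorly stored. Use the recommended solvent, and a new anhydrous bottle if that is DMSO.
2. Compare old and fresh stocks in the same proliferation assay, using about eight threefold dilutions and matched vehicle. If the fresh stock restores the original IC50 and the old one does not, discard the old tube.
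3. If you need to know what happened, warm an old aliquot briefly to 37 °C and vortex or sonicate it. Restored activity points to precipitation, while HPLC or LC-MS can reveal degradation. Either way, use the fresh stock for experiments.
4. If both stocks are weak, thaw an early passage of cells and test for mycoplasma. Also check whether the medium or serum lot changed two months ago, since protein binding and nutrients that bypass the target can both reduce potency. If neither explains it, try another supplier or a second inhibitor of the same target.

Once potency is back, run a small imaging pilot with vehicle and fresh inhibitor on the original schedule. Look at the dosing medium under the microscope for crystals, and confirm that the traces separate before committing to a full experiment.

Store the new stock as dated, single-use aliquots in amber or foil-wrapped tubes, at −80 °C unless the supplier advises otherwise, and let each reach room temperature before opening. Flag the past two months of runs as having an uncertain dose, because they cannot count as evidence that the inhibitor has no effect.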